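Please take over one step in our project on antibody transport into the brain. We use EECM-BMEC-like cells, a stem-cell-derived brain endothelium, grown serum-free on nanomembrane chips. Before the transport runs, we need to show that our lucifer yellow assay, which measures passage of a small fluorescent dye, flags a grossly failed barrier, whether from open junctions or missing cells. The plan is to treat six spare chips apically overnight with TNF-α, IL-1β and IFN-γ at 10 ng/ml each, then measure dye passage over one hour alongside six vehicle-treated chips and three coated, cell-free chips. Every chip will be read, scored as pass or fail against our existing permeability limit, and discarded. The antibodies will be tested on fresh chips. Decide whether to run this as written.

The question for this step is whether a badly damaged chip reads above the existing permeability limit. The cytokines enter the apical chamber and act on the endothelium overnight. Together, TNF-α, IL-1β and IFN-γ are known to loosen endothelial junctions, and in serum-free medium these doses may also kill cells. By morning the layer could be leaky, patchy or largely detached, and the change into dye solution could remove more of it.

That would spoil a study of junction regulation. Here, however, missing cells are explicitly among the failures to be detected. Dye crossing a bare patch and dye crossing an open junction both produce a correct fail, so neither a gentler dose nor junction staining would change the decision.

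Dead cells might instead settle on the membrane and obstruct its pores. To produce a false pass, though, debris would have to restrict a very small dye about as well as a continuous endothelium, which is implausible. The coating itself could also limit passage, but the coated, cell-free chips measure that directly.

The opposite possibility is that the cytokines do too little. Treated chips would then pass, which could be mistaken for an insensitive assay. The design already helps separate these cases, since failing cell-free chips would show that an absent barrier is detected and point towards a weak insult. If the cell-free chips also passed, the assay or its limit would be at fault. The six vehicle chips show whether handling alone breaks the barrier.

After the hour of dye passage, every chip is scored, so the worst-damaged ones cannot drop out of the result. All are then discarded. No residual cytokine, inflamed cell or altered transport receptor reaches the antibody experiments, which use fresh chips. The only thing carried forward is evidence about detection of gross failure, and no claim about subtle antibody leakage depends on it.

Vehicle chips will probably pass, treated chips will probably fail, and cell-free chips will almost certainly fail. Confidence in the design is high. Run it as written.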